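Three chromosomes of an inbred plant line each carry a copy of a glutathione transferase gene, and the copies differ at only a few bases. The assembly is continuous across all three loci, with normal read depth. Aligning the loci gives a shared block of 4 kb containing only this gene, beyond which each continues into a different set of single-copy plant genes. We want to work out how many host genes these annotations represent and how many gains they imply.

An annotator records a gene each time its sequence appears in an assembly. The observed count is therefore N = H + A + V, where H counts host loci, A counts extra alleles assembled separately, and V counts copies carried by integrated viruses.

The last term arises when a large DNA virus bearing a host-like gene is present repeatedly. An element of length L present in k copies occupies about M = kL nonoverlapping bases. With one such gene per element, V is about M/L. Introns and intact reading frames cannot reveal this term, because virus-borne genes may have both. Its signature is a long shared neighborhood that includes viral genes.

Here the shared sequence stops after 4 kb, holds a single gene and gives way to ordinary plant DNA. No large element links the copies, so V = 0 and reconstruction is unnecessary. Distinct chromosomal neighborhoods and normal depth support A = 0.

Thus H = 3, and the usual paralog analysis applies. If outgroups support one ancestral copy, at least two gains are required, which can be placed by reconciling the gene and species trees.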